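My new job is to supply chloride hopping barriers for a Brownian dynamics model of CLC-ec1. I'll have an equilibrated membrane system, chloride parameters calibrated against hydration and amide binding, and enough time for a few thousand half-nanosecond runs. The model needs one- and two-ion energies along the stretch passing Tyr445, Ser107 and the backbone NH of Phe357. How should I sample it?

Ion parameters are what everyone queries first, but these are already calibrated for the relevant interactions. I'm less comfortable with brief runs on a site built partly from main chain. A side chain can tug on its own backbone, and if it changes position only occasionally, each run reports on whatever geometry it was caught in.

Here that means χ1 of Phe357. On the limited simulation evidence, I should expect barriers of a few kcal/mol near −160° and roughly 12 near −70°. A chance blend would give my colleagues rates belonging to neither, and might lose the two-ion well altogether.

I therefore have to control a side chain that never contacts chloride. I'll bias each ion separately, every 0.5 Å at 20 kcal/mol/Å², and build one map with χ1 restrained at each rotamer, each with its own WHAM. Next I'll hold the sites empty, singly filled and doubly filled, and calculate the torsional profile for each from both starting rotamers. I'll hand over two labelled sets of barriers, along with the profiles that say which rotamer each occupancy prefers.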